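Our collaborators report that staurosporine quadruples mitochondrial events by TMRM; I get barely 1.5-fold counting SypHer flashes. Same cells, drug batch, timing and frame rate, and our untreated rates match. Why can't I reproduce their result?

You're probably both right, because TMRM counts depolarizations and SypHer counts only those with a detectable pH rise. Staurosporine can make depolarizations more frequent while lowering the fraction that flash. That may not hold in all cells, so check yours.

1. Apoptotic disruption of OPA1 can weaken the pH response, even before cytochrome c loss. Try earlier time points and blot for long OPA1, though a normal blot won't exclude this.
2. Fragmentation and acidification make flashes smaller and dimmer. Reanalyse individual mitochondria, ratiometrically if possible.
3. TMRM illumination can provoke events in stressed cells. Ask your collaborators to try less dye and light.

Load your SypHer cells with 10 to 20 nM TMRM (4 nM for HeLa) and record both channels, with and without drug. Detect events in TMRM, then report their frequency and the fraction with a flash. A fourfold TMRM rise with that fraction falling to about 40% explains the discrepancy. If TMRM also rises only 1.5-fold, swap raw movies to separate analysis from imaging conditions.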